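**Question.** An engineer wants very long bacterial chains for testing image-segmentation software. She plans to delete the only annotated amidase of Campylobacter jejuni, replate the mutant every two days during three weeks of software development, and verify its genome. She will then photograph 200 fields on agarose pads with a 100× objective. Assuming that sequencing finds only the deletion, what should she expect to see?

**Model answer.** The plan depends on an abnormality surviving prolonged propagation. Yet a permanent change in a gene does not guarantee a permanent phenotype, because growing cells may adapt to it.

Her schedule allows about ten passages. She should expect that mostly short chains may remain, leaving her software untested on the long ones it was meant for. This mutant can lose its longest chains, and much of its growth defect, within about five passages, even when sequencing detects no suppressor. The cause is unknown, and no safe passage number is established.

The full defect must be sought in minimally passaged cells. She should freeze several independent mutants on isolation, including tiny, tacky colonies, and photograph them immediately with little handling. Before using later cultures, she should compare their entire chain-length distributions, clumps included, with those of the early stocks. If the longest chains have gone, the early images should be her test set.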